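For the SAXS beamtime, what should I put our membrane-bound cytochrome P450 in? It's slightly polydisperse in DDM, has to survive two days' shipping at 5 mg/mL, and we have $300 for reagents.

Keep it in DDM and ask for inline SEC-SAXS. The column separates aggregates just before measurement and provides a matched buffer for subtraction, which is hard to achieve once you've concentrated the micelles along with the protein.

I'd use 50 mM HEPES pH 7.4, 150 mM NaCl, 5% glycerol, 0.5 mM TCEP and 0.02% DDM. Spend the money on fresh, high-purity detergent and send plenty of running buffer. Take the centre of your sizing peak, concentrate to 5 mg/mL with 20% glycerol, and flash-freeze 100 µL aliquots. Ship with five days' worth of dry ice and spin before injecting.

Rehearse by thawing one aliquot and checking its sizing profile and reduced CO difference spectrum, where growth at 420 nm signals damage. If freezing hurts, test two days at 4 °C instead.

You'll need to model the bound DDM, and empty micelles may elute close to your protein. If they overlap, or only batch measurements are available, try amphipol A8-35, a small pack of which should fit your budget. Add 3 mg per mg of protein, remove DDM with Bio-Beads, and size it again at pH 7.5 to 8 without divalent cations. Nanodiscs are worth the extra cost and modelling only if your question is how the enzyme sits on a bilayer.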